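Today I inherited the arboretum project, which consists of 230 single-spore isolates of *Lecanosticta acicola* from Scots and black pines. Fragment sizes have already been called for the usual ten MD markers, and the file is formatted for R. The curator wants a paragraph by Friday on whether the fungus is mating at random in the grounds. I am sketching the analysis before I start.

A quick run on this file could have me reporting clonality that the panel itself created. The reference assembly puts MD11 within MD1 and has MD6 overlapping MD10, so I really have eight independent loci at best. Those partners stay together through sex, while the permutations pull them apart. If diversity is similar across markers, that could add up to about 0.04 to r̄d. That figure is only arithmetic, but with this many isolates a small bias could reach significance. Removing clones will not remove it.

So the columns get cut first. I will look at the traces and keep the cleaner marker of each pair, breaking ties on missing calls and then diversity. From the eight survivors I will reassign genotypes, make sure the accumulation curve plateaus, and clone-correct. Next comes `ia` with 999 permutations, with the corrected data as my main result and the full data alongside. Finally, I will switch partners and rerun.

If association remains both ways, I should look for mixed lineages before answering the curator.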